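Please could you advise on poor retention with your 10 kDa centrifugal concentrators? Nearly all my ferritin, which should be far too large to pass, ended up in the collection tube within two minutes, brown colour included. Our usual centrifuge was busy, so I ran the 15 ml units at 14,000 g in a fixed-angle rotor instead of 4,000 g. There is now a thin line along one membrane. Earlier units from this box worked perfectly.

You almost certainly ruptured the membranes by spinning at 14,000 g. The 15 ml units are typically rated to about 4,000 g in a swinging bucket and 5,000 to 6,000 g in a fixed-angle rotor, though check the leaflet for your model. Ferritin is roughly 450 kDa, so brown filtrate within two minutes means a leak, and that line is very likely a crack. Discard every unit from that spin, since a failed membrane or seal may look normal.

Your ferritin should be fine. Before discarding anything, pool the filtrate with whatever remains above the membrane, keeping different samples separate, and rinse the units with a little buffer. Spin the pool in an ordinary tube or pass it through a low-binding 0.22 µm filter to remove fragments.

Load it into a fresh, buffer-rinsed unit at 4,000 g, making sure the display shows g rather than rpm. The borrowed centrifuge is fine at that speed, but follow the leaflet's membrane orientation and fixed-angle fill limit, often 12 ml. Stop after five minutes. Colourless filtrate with the brown retained above confirms the diagnosis, and you can continue in ten-minute spins, mixing gently between them without touching the membrane. Keep the filtrate until you have checked recovery.

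If a fresh unit also leaks at the correct speed, which is unlikely given your earlier results, switch to another lot and send us the lot number and a photograph.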